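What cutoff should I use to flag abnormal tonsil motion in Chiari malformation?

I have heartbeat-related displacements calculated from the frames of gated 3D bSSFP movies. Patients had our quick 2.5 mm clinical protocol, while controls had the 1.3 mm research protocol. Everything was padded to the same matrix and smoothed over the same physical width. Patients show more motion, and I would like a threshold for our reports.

Normally you would choose a cutoff from an ROC curve, but here it might just separate your protocols. Phase-based optical flow can overestimate displacement above roughly 1.8 mm voxels, despite matched matrix and smoothing. It infers motion from intensity, so mixing tissue and fluid need not average movement down. The evidence is qualitative and supplies no correction factor. Rescan patients at 1.3 mm and derive the cutoff from those data. Before reusing any coarse scans, image the same volunteers twice with each protocol and compare the protocol difference with scan-rescan variability.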